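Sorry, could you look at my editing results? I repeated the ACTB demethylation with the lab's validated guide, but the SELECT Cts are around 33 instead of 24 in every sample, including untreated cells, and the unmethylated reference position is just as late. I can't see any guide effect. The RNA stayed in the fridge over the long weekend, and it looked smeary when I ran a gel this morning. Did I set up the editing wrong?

Nothing here suggests you set up the editing wrong. The RNA has most likely degraded, which fits the smear and the late Cts in untreated cells and at the reference position. Nine cycles means roughly 500-fold less signal, so this run can't tell you whether the guide worked.

Clean RNA often survives a few days in the fridge, so there was probably some RNase present too. For the repeat:

- Re-extract from frozen cells or lysate if you saved any. Otherwise, repeat the transfection unchanged, including untreated and non-targeting controls.
- Use fresh RNase-free water and tubes, keep the RNA on ice, and store aliquots at −80 °C the same day.
- Check a gel before SELECT. You want sharp 28S and 18S bands, with 28S about twice as bright.
- Run an RNA sample that worked before alongside. If that also comes up near 33, replace the SELECT reagents, starting with the ligase and ATP.

Once the reference is back around 24, demethylation should show as an earlier Ct at the target site than in the non-targeting control, after normalising to the reference. Freeze a spare well in TRIzol next time, so a bad prep only costs you an extraction.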